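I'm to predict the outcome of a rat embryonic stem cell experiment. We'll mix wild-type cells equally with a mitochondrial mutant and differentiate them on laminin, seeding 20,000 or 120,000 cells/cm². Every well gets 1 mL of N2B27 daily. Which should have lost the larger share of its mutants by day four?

Demand rises sixfold while supply stays fixed. In that arrangement, a minor ingredient can run out and stop one process while everything else looks busy. Ammonia-oxidising archaea given extra ammonium without extra pyruvate can stop multiplying while still making nitrite, probably because the pyruvate is spent.

What might stop here is killing. That direction comes from mouse cells, where proline shuts down the stress response on which defective cells survive. Crowding can protect them, probably by draining proline. If rat cells behave likewise, the dense wells would wrongly suggest that this mutant holds its own.

I therefore expect greater loss at 20,000, but only as a suspicion, since even the mouse findings vary between labs. I'll add intermediate densities, each with matched monocultures, and compare mutant expansion on days three and four. I'll also measure proline in spent medium and restore it to about 0.2 mM in spare dense wells, avoiding excess. If depletion is responsible, that should bring elimination back.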